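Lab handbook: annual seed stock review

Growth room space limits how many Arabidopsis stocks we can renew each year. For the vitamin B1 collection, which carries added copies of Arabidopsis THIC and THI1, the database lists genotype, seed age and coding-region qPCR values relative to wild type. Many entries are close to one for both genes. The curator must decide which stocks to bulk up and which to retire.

1. Retire nothing on those values alone. Normal totals can accompany a more than tenfold increase in free thiamin, apparently because both native genes quieten, including THI1, which has no riboswitch.
2. Sow each stock and assay construct-specific transcripts against a wild-type blank, so native RNA cannot confuse the result. Native repression is unproven, so check native-only untranslated regions before recording it.
3. Determine thiamin, thiamin monophosphate and thiamin pyrophosphate individually by LC–MS/MS, since some expressors accumulate little.
4. Bulk up the accumulators. First retire stocks with neither transgene transcript nor altered metabolites, as these are probably silenced.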